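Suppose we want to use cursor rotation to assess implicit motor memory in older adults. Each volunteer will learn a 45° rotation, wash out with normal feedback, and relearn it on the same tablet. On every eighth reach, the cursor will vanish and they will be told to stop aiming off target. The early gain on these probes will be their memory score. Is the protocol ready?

The score relies on a command to turn something off. Such commands often leave a remainder, which matters when the source is strong or the measurement sensitive. Lighting can disturb a magnetic resonance scan even when switched off, probably because its power supplies stay live until the breaker is opened.

Here the instruction is only the wall switch. Aiming returns quickly during relearning, so a fraction probably entering the probes could award a good score to someone whose implicit adaptation has fallen.

Revise the protocol to avoid switching between trials. Collect an aim report before every reach in both exposures, and subtract it from hand angle. End each exposure with about ten no-feedback cycles aimed at the target. Because washout feedback itself suppresses adaptation, judge any decline against first-time learners given equal normal-feedback practice.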